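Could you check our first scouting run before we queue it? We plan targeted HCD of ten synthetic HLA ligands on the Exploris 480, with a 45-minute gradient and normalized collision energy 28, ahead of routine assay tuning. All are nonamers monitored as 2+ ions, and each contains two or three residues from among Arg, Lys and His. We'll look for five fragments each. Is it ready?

You're giving several different peptides one energy, and a common setting can make those with distant optima look poor. For that to spoil a scouting run, some must belong well away from your value.

The group to look for has more charges than basic residues. Probably because a proton is left free to promote cleavage, these ions can peak in the mid-teens, even when scored on their fifth strongest fragment. At 28 they could look like bad targets.

Your list contains none. Every precursor has two charges and at least two basic side chains, so none is overcharged. For such ions, 26 to 30 is the right starting range, and 28 sits in the middle. Queue the run as written, and go on to your usual tuning afterwards.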